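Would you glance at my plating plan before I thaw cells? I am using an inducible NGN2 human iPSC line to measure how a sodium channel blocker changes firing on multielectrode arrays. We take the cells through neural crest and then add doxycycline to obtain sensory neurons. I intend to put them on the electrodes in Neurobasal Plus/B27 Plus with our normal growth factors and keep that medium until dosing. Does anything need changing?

Your plan can stay as it is. Starting in Plus causes trouble when young NGN2 neurons are supposed to become forebrain, because it favors posterior identity even in cells patterned beforehand. In that case you would use Neurobasal with retinoid-free B27 for the first week. You are making sensory neurons, however, and have no forebrain identity to protect. Use Plus from the day of plating, confirm your sensory markers as you normally would, and test the blocker against vehicle once baseline firing is steady.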